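Anyone simulating a cell membrane would naturally assume that two models placing calcium at the same depth agree about its binding. They need not. Water mingles with the lipid heads, so an ion gripping a lipid and one floating beside it look alike until actual contacts are counted.

A microbiologist who grinds up a lymph node and counts colonies has a similar blind spot. Bacteria stuck in the capsule and attached vessels grow along with those that entered the immune tissue. Stained sections are needed to tell them apart. For both researchers, being nearby scores the same as belonging.

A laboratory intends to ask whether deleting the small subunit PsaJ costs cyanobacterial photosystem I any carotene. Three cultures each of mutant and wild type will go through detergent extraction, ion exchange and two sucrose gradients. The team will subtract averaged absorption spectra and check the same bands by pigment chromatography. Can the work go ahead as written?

Both assays total up a whole sample, and totals exaggerate what a structure contains whenever its surroundings come with it. The gradient band is the dissected node, and loosely attached carotenoid is the population in the capsule. Even two gradients can leave more of it in one strain. If that strain is the wild type, a trough at 350–520 nm will suggest a loss that never occurred. Chromatography counts the same pigment, and replicates repeat any consistent carryover.

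A spectrometer cannot count contacts or cut sections, so the plan needs a physical separation. After the first scans, both samples should go through a fresh 10–30% sucrose gradient, in 0.05% dodecyl maltoside, for 12 hours at 240,000 × g. The team should then rescan matching bands and compare the two difference spectra. A trough that disappears while the red region stays constant was loose pigment. Only one that endures should be attributed to integral carotene, with the chromatography done on the repurified material.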